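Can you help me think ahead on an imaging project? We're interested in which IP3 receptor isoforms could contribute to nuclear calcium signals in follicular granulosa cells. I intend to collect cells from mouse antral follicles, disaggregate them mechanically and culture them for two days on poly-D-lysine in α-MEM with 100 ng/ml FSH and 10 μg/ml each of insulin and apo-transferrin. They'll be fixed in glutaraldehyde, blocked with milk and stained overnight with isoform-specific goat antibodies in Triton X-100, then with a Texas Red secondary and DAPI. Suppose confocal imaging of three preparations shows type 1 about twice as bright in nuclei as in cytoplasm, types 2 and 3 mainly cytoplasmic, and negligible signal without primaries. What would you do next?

Let's follow the receptor from follicle to pixel. It spends two days in cultured, FSH-treated cells, so our map describes that state. Glutaraldehyde then fixes it in place, making substantial relocation during Triton treatment unlikely. Crosslinking can hide epitopes, so weak nuclear staining doesn't exclude types 2 and 3, but the type 1 signal suggests antibodies can reach the nucleus.

Next we add the light. Glutaraldehyde can fluoresce, and an anti-goat secondary can recognise bovine IgG in milk. Either would have to supply much of the signal to matter, and both would appear without primaries, so we can dismiss them. General antibody trapping is also unlikely, since the other two goat antibodies stay cytoplasmic.

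That leaves what the type 1 antibody actually binds. An intact IP3 receptor must sit in a membrane, so we'd expect it in the nuclear envelope or its invaginations. A smooth nucleoplasmic glow could instead be a fragment or a cross-reacting protein, which omitting the primary cannot test.

We'd take type 1 forward as the leading candidate. Next, we'd knock it down, confirm depletion by Western blot and check that the nuclear staining falls, ideally also using an antibody to another epitope. Z-stacks with lamin and an ER marker would show whether it lies on nuclear membranes. Then we'd record nuclear and cytosolic calcium together after ATP stimulation or IP3 uncaging, with and without knockdown. Because cytosolic calcium readily enters nuclei, an earlier or disproportionately type 1-dependent nuclear response would be our evidence for local release.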